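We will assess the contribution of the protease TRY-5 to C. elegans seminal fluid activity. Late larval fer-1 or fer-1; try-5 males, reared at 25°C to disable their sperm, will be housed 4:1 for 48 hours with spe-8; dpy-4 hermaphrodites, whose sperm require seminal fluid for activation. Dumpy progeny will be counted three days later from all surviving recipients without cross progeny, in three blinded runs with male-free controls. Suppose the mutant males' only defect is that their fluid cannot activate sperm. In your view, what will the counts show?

Let's start with where a Dumpy worm comes from. The hermaphrodite's own spe-8 spermatids are inactive until seminal fluid activates them, after which they produce dpy-4 homozygous self progeny. The fer-1 males supply fluid but no working sperm. Any escaping male sperm would give non-Dumpy offspring, and we exclude those recipients.

Since we do not confirm mating, could low counts simply mean that try-5 males mate less? They would have to fail almost completely, despite four males per recipient and 48 hours together, to mimic inactive fluid. We have also assumed that their only defect is in activation, so unmated recipients should add zeros equally to both groups without creating a difference.

Could spontaneous activation hide the effect? It would have to approach the yield after mating, whereas spe-8 hermaphrodites are nearly self-sterile, and our male-free controls measure that background.

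We should therefore see Dumpy broods of variable size from many recipients housed with fer-1 males, and few or no Dumpy progeny with fer-1; try-5 males, close to the male-free level. That would show that seminal fluid needs TRY-5 to activate these hermaphrodite sperm.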